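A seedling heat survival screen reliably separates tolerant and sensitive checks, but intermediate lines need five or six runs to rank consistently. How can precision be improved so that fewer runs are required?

The biggest gain usually comes from making comparisons more local, because container and position effects can swamp small differences between lines. Split each line into four to six randomised groups of 8 to 12 seedlings in different containers, each shared with other lines and two intermediate reference lines. More independent groups help more than larger ones. Use seed of similar age and origin, remove unusually sized seedlings beforehand, and heat at the same time of day.

Next, adjust the duration until the intermediates average about 50% survival, even if the checks go to the extremes. If severity drifts between runs, bracket that duration with treatments about 25% shorter and longer. Photograph at a fixed recovery time too, since green area or regrowth can separate lines with similar survival.

Your existing data will show where to invest. Fit a binomial mixed model with line, run, line by run, container and group effects. Large container variance calls for better blocking, while a large line by run term points to inconsistent growth or treatment conditions, which extra seedlings will not fix. If heating lasts days, check humidity among those conditions, since drier runs may favour lines that lose water slowly. Resample two or three runs to see whether adjusted estimates already rank well enough.

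Aim for three runs, dropping clearly classified lines after two. Lines five points apart at around 50% survival need roughly 1,500 seedlings each to separate reliably, so treat those as ties.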